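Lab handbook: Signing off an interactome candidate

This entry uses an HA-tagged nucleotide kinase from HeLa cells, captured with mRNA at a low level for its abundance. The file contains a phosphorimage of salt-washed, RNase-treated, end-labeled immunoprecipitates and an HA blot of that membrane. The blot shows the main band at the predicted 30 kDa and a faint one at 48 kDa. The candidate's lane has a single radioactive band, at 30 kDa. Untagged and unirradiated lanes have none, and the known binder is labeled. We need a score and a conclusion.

1. Locate the label over the full lane. When it sits away from the main band, a minor form or a fragment made in the lysate may carry it, and scoring only the predicted mass misleads. Here it all coincides with the main band, so ordinary scoring applies.

2. Check that comparable protein was recovered without UV, because a blank control means little if its pulldown failed.

3. Measure radioactivity at 30 kDa and subtract the corresponding untagged region to remove background.

4. Divide by the HA signal at 30 kDa to correct for recovery. Use an unsaturated exposure, since saturation would inflate the score.

5. Note the 48 kDa band in the record and move on. It carries no detectable label, and the conclusion does not depend on its identity.

6. Repeat with fresh cells to confirm reproducibility, then record that the main form crosslinks to RNA. Do not present the score as occupancy, because crosslinking and labeling efficiencies also affect it.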